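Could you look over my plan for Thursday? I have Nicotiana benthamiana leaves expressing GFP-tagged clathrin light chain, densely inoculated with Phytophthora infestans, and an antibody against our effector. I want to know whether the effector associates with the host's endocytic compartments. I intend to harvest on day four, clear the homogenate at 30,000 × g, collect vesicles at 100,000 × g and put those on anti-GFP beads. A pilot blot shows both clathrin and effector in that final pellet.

A blank eluate from this plan could make you report no association when most of the recoverable signal went out with the clearing pellet. Plant vesicles shed clathrin gradually, so your bait probably also marks larger compartments that sediment at 30,000 × g. Your pilot cannot identify the right fraction, because effector in the faster pellet may belong to other vesicles, including the pathogen's.

1. Homogenize without detergent and remove debris at low speed.
2. Spin at 30,000 × g and keep this pellet as your main sample. Spin the supernatant at 100,000 × g.
3. Resuspend both pellets without detergent and capture them separately on anti-GFP beads.
4. Blot eluates from equal amounts of tissue. Compare total effector and effector divided by captured clathrin, since the slower pellet's advantage rests on limited, qualitative evidence.
5. Check that capture removes endoplasmic reticulum, Golgi and chloroplast markers, along with a secreted protein that stays outside host cells.

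Repeat with Ara6 as bait. A positive result shows association, and placing the effector inside would need further evidence such as protease protection.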